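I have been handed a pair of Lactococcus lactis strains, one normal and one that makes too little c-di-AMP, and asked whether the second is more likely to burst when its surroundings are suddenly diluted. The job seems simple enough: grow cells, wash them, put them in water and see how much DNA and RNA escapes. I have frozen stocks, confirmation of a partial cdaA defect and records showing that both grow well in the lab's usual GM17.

A quick run from GM17 could have me reporting "no difference" for a strain that really is fragile. Heart infusion or extra salt could mislead me in the same way. The protection outlasts washing, probably because turgor is set during growth, so my most important choice is the last broth the cells see.

I will use GM17 only for streaks and starters, standing at 30°C. For the test I need unsalted glucose-yeast extract broth, or GY. A liter takes 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4. Both strains go in at 1:100 to limit carryover and grow to about OD600 0.5. Four more mutant tubes get 0.05, 0.1, 0.15 or 0.2 M NaCl, purely to check for rescue.

Next I collect 1.5 mL from each tube (12,000 × g, 3 minutes). My wash buffer is 0.1 M K2HPO4 set to pH 6.5 with phosphoric acid, with 10 mM MgSO4. I use it once at full strength and once at one-tenth strength, with 1-minute spins, and save both washes. Each pellet is then resuspended in 100 µL of pure water and must be back in the centrifuge within a minute (17,000 × g, 3 minutes). I run 20 µL of the liquid on an agarose gel.

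I am looking for more chromosomal DNA and rRNA in the mutant lane than in the normal one, and less where the mutant grew with salt. If both strains give nothing, I will see whether they broke in the saved washes, then try a different broth. Should the mutant refuse plain GY, both strains get the minimum salt it needs.

The basis for all this is thin, and nobody has pinned down what in GY matters. I will pilot GY beside GM17 with my own pair and claim no fold change from a gel.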